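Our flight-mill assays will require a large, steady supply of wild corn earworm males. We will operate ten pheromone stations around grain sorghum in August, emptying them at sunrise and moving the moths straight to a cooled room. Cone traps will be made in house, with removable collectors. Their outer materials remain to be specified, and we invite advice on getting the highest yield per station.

Reviewer's comment: Death in hot collectors would be the standard objection, but sunrise collection answers it. The open specification matters more, as it settles what an approaching animal will see. A chemical attractant need not act alone, and if vision shares in locating the source, a drab exterior wastes some of its pull. Choosing for durability would give you gray wire against dark sorghum, and probably idle flight mills.

Brightness against foliage appears to help these males find traps at night. I recommend specifying wire mesh with an outer wrap of white cheesecloth on both cone and collector. Yellow is a reasonable substitute, but green is less consistent and black is best avoided. Secure the two wraps independently, keep the funnel open, and hang the lure in the middle of the entrance. Severalfold gains are possible, but the increase can be under 50 percent, so promise no figure until you have rotated wrapped and bare traps nightly through replicated blocks and counted the live males from each.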